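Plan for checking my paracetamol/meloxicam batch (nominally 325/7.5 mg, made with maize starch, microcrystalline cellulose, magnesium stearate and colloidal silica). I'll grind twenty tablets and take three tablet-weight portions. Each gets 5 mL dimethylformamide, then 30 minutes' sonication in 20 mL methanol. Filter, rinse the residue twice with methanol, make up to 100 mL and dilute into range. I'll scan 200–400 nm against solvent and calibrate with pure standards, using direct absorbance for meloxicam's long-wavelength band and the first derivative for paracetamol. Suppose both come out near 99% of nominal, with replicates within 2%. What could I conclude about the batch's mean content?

The excipients could raise the readings by scattering light or lower them by retaining drug. Starch, cellulose and silica are essentially insoluble in these solvents and have no significant absorption at the analytical bands, while any dissolved stearate absorbs negligibly there. Fine silica could pass a coarse filter, but a 2% error on a meloxicam absorbance of roughly 0.7 would require about 0.014 from haze after dilution. That is unlikely with a clear filtrate and would show as a raised baseline. The derivative largely removes such a background for paracetamol.

Retention is also unlikely to matter. Dimethylformamide readily dissolves 7.5 mg of meloxicam, methanol readily dissolves the paracetamol, and these polar solvents compete strongly for sites on silica, cellulose and the filter. Two rinses recover trapped solution, and making up to volume afterwards cancels evaporation during sonication. Obtaining 99% through substantial losses would require a compensating excess or interference for both drugs.

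Dimethylformamide itself absorbs at short wavelengths and could affect the paracetamol measurement. Bringing 3,250 µg/mL paracetamol into range takes a dilution of roughly 200-fold or more, however, leaving about 0.025% or less, which a matched solvent blank accounts for. Meloxicam is present at only one forty-third of the paracetamol mass, so its contribution to the derivative is small, and vanishes at its zero crossing. Meloxicam needs its own, roughly fivefold, dilution, at which neither paracetamol nor dimethylformamide absorbs appreciably near 360 nm.

The results would support a mean content of about 322 mg paracetamol and 7.4 mg meloxicam per tablet, both consistent with nominal at the precision obtained and comfortably within typical assay limits. Because twenty tablets were pooled, this conclusion applies to the batch mean and does not establish tablet-to-tablet uniformity.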